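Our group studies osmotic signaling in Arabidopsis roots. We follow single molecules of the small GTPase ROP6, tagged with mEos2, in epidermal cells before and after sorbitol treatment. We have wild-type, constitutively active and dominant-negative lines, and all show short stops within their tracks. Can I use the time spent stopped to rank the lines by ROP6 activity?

Stops alone cannot give you that ranking, because a GTPase can be detained by whichever slow protein it binds. Dominant negatives often hold their exchange factors tightly. In EGF-treated human cells, the activator SOS1 is trapped roughly twice as much as the effector BRAF, which is probably why inactive KRAS S17N can stop more than oncogenic or normal KRAS. Even for KRAS, laboratories get differing results, so treat this as something to test in roots.

First, list ROP6's candidate exchange factors and effectors, and track them under the same sorbitol treatment. For each line, multiply the estimated share of time in each free or bound state by that state's trapped fraction, and sum the products for a rough prediction.

Then measure stopped time over tracked time at matched intervals, keeping visible molecules below one per µm². Let untreated wild-type set your baseline.

If the dominant negative scores high, check GTP loading by pull-down and compare its exchange-factor colocalization with an inert membrane protein's. Low loading with specific colocalization suggests upstream binding. Deplete that factor to test causation.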